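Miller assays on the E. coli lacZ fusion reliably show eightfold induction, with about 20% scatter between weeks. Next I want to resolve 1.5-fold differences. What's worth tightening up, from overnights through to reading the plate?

The biggest gain will come from running every comparison side by side on the same day, so that much of the weekly scatter cancels. Your assay is already healthy. Even at 20% scatter, about six independent cultures per condition should detect a 1.5-fold difference, and three or four will do if you get it to 10%.

1. Start each overnight from a separate fresh colony, grow for a consistent time, and use one batch of medium and inducer throughout.

2. Dilute at least 1:200, with identical vessels, volumes and shaking. Fix the induction time and harvest in a narrow window, such as OD600 0.4 to 0.5, since growth state is probably your largest variable.

3. Chill the samples and measure OD carefully, with a medium blank and within the linear range. Any error here goes straight into the result.

4. Permeabilize consistently, for example with 50 µl chloroform and 25 µl 0.1% SDS per ml of cells in Z buffer, vortexed for ten seconds. Add the mercaptoethanol fresh, and let the chloroform settle before transferring, because it attacks polystyrene.

5. Bring the plate and reagents to 28°C, then add 30 µl of 4 mg/ml ONPG to 150 µl of sample with a multichannel. Use triplicate wells, spread conditions across the plate and pop any bubbles.

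6. Read A420 every minute for 30 to 60 minutes, and divide the linear slope by OD and culture volume. This removes stop-time error. If you need endpoints, stop with carbonate at an A420 of about 0.3 to 0.9 and spin out the debris.

I'd run two cultures per condition on each of three days, average the wells for each culture, and analyze log activity with day as a block. Extra cultures will help more than extra wells.

Before starting, assay one extract at full and two-thirds strength. That is a known 1.5-fold difference, and if it comes out cleanly, you can put your remaining effort into the growing.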